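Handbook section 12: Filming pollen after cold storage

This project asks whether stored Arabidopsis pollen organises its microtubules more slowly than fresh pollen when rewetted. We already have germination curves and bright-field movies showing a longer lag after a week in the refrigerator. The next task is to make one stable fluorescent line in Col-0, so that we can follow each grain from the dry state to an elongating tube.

1. **Build LAT52::mCherry-MBD in pCAMBIA1300.** MBD is the microtubule-binding domain of MAP4, and the tag belongs at its N-terminus. This choice matters most, because the fusion labels grains as well as tubes. Tagged tubulins give mostly haze in grains, even when pollen isoforms are expressed from native promoters in their own mutants. EB1 fusions are no substitute, as they remain cytoplasmic or enter the vegetative nucleus.

2. **Confirm the domain's origin before ordering DNA.** The conventional domain is mammalian, although the pollen marker has been described as Arabidopsis-derived.

3. **Transform Col-0 and select moderate expressers.** Binding domains can bundle microtubules, so pass over the brightest plants. Require filaments at both stages, since a labelled tube does not guarantee a labelled grain, and breed to homozygosity.

4. **Compare grains and tubes with wild-type pollen stained for β-tubulin.** Discard lines with excess bundles. Evidence for the marker is qualitative and other labs' experience is mixed, so we must establish that it works here.

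5. **Measure germination, tube growth rate and fertility with fresh pollen.** All should match wild type. This does not replace step 4, because tubes can grow almost normally without microtubules.

6. **Apply 1.5 μM oryzalin to a test sample for about 15 minutes.** The filaments should vanish, confirming that they are microtubules.

7. **Start filming dry grains in a humid dish, then add germination medium containing 0.5% agarose.** Assembly begins within about one to two minutes, so adding medium first risks missing it. Diffuse signal in dry grains is normal.

8. **Record fresh controls beside every stored batch.** Expect faint filaments around the vegetative nucleus and sperm cells, then a central cage, then entry into the tube at roughly 6.5 μm. Growing tubes should have long shank bundles, short subapical filaments and a nearly empty apex. Report storage delays relative to these controls, because MBD may subtly alter dynamics.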